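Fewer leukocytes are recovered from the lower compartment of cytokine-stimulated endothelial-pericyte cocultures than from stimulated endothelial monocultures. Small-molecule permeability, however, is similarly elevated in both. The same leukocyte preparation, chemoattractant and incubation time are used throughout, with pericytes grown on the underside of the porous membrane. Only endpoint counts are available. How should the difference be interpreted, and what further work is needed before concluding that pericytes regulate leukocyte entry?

The result shows that fewer leukocytes reach the lower fluid, which need not mean that fewer cross the endothelium. The leading alternative is retention by the pericytes, which express ICAM-1 and VCAM-1 when stimulated and can also obstruct pores. Reduced endothelial recruitment or an altered chemoattractant gradient is also possible. Similar permeability does not distinguish these, because solute leak and diapedesis are regulated separately.

First account for all the cells. Using labelled leukocytes and counting beads, quantify the upper compartment, washes, lower compartment and cells detached from the membrane and well bottom. Fix parallel inserts for confocal imaging with endothelial and pericyte markers, scoring leukocytes as apical, subendothelial, within pores or pericyte-associated. Sampling at roughly 30 minutes, two hours and four hours separates delay from sustained inhibition.

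Include bare and pericyte-only inserts, with and without chemoattractant, and measure chemoattractant in both compartments. Fibroblasts on the underside test specificity, while pericytes on the well bottom test soluble signalling without obstruction.

Equal total crossing with more cells held beneath the endothelium indicates retention after entry. Fewer cells crossing despite a comparable gradient supports regulation of entry, particularly if blocking a candidate pericyte signal reverses it. Confirm either outcome with at least three independent cultures and leukocyte donors.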